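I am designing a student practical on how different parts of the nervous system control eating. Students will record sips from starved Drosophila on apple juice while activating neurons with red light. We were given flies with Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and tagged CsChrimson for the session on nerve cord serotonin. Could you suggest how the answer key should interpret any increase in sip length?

Most people would compare lit flies with controls and credit the nerve cord. However, these flies can also express CsChrimson in a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons. Judging only by position, the SEL cells are sugar-responsive, so they might influence juice feeding. Before class, stain several brains for the tag and serotonin, and count both clusters. Unless both are unlabeled, the key should attribute longer sips to cord, SEL and PLP neurons jointly. Crediting the cord requires the same effect with brain expression demonstrably absent.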